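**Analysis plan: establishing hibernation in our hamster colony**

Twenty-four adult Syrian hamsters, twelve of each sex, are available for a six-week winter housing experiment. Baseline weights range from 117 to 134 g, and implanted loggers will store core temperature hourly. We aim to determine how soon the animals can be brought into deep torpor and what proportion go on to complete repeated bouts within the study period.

Onset dates in this species depend strongly on food supply. With unrestricted feeding, they cluster around three months, so nearly all our observations would be censored.

Accordingly, 21 days of normal feeding in individual cages (5 °C, eight-hour photoperiod) will precede hoard removal and rations of 10 g, 5 g and thereafter 3 g per day. Water will be unrestricted. Acclimation will not be compressed, as this appears to undermine continued cycling. Target weight at restriction is 115–135 g.

We will report days to first deep torpor, anticipating about 31. Separately, we will report the proportion of all animals completing at least two bouts that end in spontaneous rewarming. Rescues and deaths will count as failures, while bouts unfinished at closure will be marked incomplete. Results will describe induced onset only.

The appropriate food is uncertain, and 3 g provides about 11 kcal as chow or 17 kcal as sunflower kernels. We will pilot one, assessing weight loss, onset and arousals. Approval will cover restriction in the cold, daily breathing observations and veterinary intervention criteria.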